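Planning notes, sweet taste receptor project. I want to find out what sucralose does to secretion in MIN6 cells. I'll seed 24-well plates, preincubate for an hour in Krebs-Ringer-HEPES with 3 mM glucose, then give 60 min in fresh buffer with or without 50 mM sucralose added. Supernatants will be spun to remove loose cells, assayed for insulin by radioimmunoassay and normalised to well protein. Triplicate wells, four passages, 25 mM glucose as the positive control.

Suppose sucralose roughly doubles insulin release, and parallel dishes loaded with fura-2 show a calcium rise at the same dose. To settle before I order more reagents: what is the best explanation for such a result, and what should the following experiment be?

The best explanation would be that sucralose triggers calcium-dependent insulin secretion, with the sweet taste receptor as the leading candidate. The next experiment should block or deplete that receptor and ask whether both responses disappear.

Could the added solute do this by itself? Adding 50 mM sucralose raises osmolarity from roughly 300 to 350 mOsm, enough to shrink the cells somewhat. In beta cells, though, it is swelling that depolarises the membrane and releases insulin, while modest shrinkage tends to dampen electrical activity and secretion. An osmotic effect would therefore be more likely to trim the response than to produce a doubling with a calcium rise, so it doesn't change my reading.

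The calcium signal supports regulated exocytosis, and spinning the supernatants removes insulin carried over in loose cells. Sucralose is not a fuel, so a response at 3 mM glucose fits a signalling action. The sweet receptor could supply this through G proteins, phospholipase C, depolarisation and calcium entry. Neither readout identifies the receptor, however, which is why loss of function comes next.

I'll order two independent siRNAs against Tas1r3, a non-targeting control and qPCR primers to confirm knockdown. Gurmarin, which inhibits the rodent receptor, will provide a second approach. Lactisole is a poorer choice because it preferentially inhibits the human receptor. I'll repeat the insulin and fura-2 measurements with and without sucralose under each treatment, keeping the same replication. Depolarisation with 30 mM KCl will show whether treated cells can still raise calcium and secrete.

If both sucralose responses fall while the KCl responses survive, I'll conclude that the receptor mediates the effect. If they persist despite effective knockdown and blockade, I'll pursue a receptor-independent action.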